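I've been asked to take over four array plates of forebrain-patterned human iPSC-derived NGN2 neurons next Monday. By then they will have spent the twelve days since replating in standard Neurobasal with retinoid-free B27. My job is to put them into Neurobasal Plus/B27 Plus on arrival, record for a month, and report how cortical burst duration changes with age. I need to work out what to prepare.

I'll move them into Plus on Monday, just as requested. The thing to settle was how old they will be when they first meet that medium, and the handover details answer it.

Plus causes trouble when NGN2 neurons go into it directly at replating, fresh from two days of doxycycline. That makes even patterned cells more posterior, with HOXA1 up and TBR1 mRNA down, and I wouldn't spot it from the fact that they were spiking. If I were receiving a suspension of newly induced cells, I would give them a week in standard Neurobasal and retinoid-free B27 first.

These plates will already have had that week, with five days to spare. They won't have seen either the Plus base or the Plus supplement, so it doesn't matter which ingredient drives the shift. The seven days count from replating, and a change of owner doesn't restart them.

I have no reason to add another wait or a comparison of media. I'll make up complete Plus, book the recorder for the month, and feed the plates when they arrive.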